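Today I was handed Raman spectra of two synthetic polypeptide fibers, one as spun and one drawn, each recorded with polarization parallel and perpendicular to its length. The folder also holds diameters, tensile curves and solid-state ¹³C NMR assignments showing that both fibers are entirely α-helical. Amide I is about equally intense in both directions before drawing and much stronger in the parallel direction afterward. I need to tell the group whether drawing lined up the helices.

The natural first move is to compare amide I heights using P = (I∥ − I⊥)/(I∥ + I⊥). That can mislead when α- and 3₁-helices share a fiber, because their opposite contributions cancel even when both are aligned. Here, though, NMR shows only α-helices, so nothing is present to offset their signal, and I can read amide I as usual. I will fit the peak, calculate P and estimate its uncertainty. A value near zero before drawing means no net axial alignment, and a clearly positive value afterward means that drawing turned the helices toward the axis.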